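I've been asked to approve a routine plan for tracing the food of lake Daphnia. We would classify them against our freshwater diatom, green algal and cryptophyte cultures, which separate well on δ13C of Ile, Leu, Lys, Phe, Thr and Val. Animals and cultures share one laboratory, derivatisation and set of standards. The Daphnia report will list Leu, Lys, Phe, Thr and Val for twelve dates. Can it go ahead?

An offset between laboratories would be the usual objection, but everything here goes through the same procedure in one place.

What bothers me is that we validated one list of variables and will apply a shorter one. Separation belongs to the list as much as to the organisms, because a boundary between two groups can rest on a single entry. Our shorter list lacks isoleucine. If two of our algal groups rely on it, we could miss a change of food or report a spurious one.

Among marine cultures, diatoms and prasinophytes overlap once Ile is removed, erasing a contrast between reef and offshore feeding, yet omitting Lys leaves the groups separate. That is one library, and lake algae may depend on other amino acids, so I have only a suspicion. To settle it, I'll fit our cultures on six and on five, recentre each version, and compare the cross-validated confusion for every pair. If all pairs hold, I'll approve the plan. If one merges, I'll request Ile for the Daphnia or have those two sources reported together.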